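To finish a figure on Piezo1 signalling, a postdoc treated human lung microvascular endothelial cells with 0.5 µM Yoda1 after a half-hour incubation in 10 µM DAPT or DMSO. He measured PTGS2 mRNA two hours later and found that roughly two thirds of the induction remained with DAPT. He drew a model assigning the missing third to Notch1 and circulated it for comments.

The model needs a calcium measurement and a second way of blocking the pathway. At this dose, DAPT can take about 30% off the calcium response to Yoda1, so PTGS2 might fall simply because the cells received a weaker signal. Near-complete loss would be harder to explain that way, but a third is inconclusive. The calcium effect has been little studied and may differ with his cells and pre-incubation, so he must measure it himself.

1. Record calcium in parallel wells, keeping the same doses and inhibitor timing. Load 2 µM fura-2-AM for one hour, wash for 30 minutes, collect a 60-second baseline and add Yoda1.

2. Integrate the baseline-subtracted 340/380 ratio over a fixed window covering the sustained response. Subtract the corresponding control without Yoda1. The fractional loss is 1 − (area with inhibitor / area with vehicle).

3. Include the ADAM10 inhibitor GI254023X at 5 µM, which can suppress Notch1 cleavage without detectably altering calcium entry. Verify both properties in these cells.

4. Cross vehicle and Yoda1 with vehicle and each inhibitor. Blot cleaved Notch1 at 30 minutes and measure PTGS2 at two hours, with HES1, HEY1 and DLL4 as positive controls. Normalise everything to the shared vehicle group, since inhibited basal cleavage can approach background.

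5. Knock down NOTCH1 before naming it in the model, because both proteases have other substrates. Check calcium after knockdown as well.

6. If DAPT lowers calcium, do not subtract one percentage from the other, as transcription may respond nonlinearly. A sensible though unvalidated control is to reduce Yoda1 until calcium matches the DAPT condition, then compare induction.

He can keep the pathway in his model if treatments that spare calcium also reduce PTGS2 induction. If they block cleavage but only DAPT lowers PTGS2, he should suspect reduced entry. Until then, he should report the DAPT effect and state that weaker calcium entry could account for it.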